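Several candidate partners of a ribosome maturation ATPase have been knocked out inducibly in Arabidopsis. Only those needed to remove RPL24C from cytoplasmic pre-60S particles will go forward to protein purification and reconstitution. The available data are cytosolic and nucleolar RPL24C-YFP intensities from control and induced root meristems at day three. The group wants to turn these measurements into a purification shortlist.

Shortlisting knockouts with brighter cytosol could exclude the very partners the reconstitution needs.

Background-subtracted cytosolic intensity is I = k(F + B), where F is free reporter, B is particle-bound reporter and k is constant at fixed settings. Therefore, ΔI = k(ΔF + ΔB). Blocked release increases B, but I falls whenever more free protein is lost than bound protein is gained. Arabidopsis RPL24C-YFP starts strongly cytosolic and does dim during a block.

Since F cannot become negative, ΔF cannot be below −F₀, where F₀ is the starting free pool. A nearly dark cytosol thus leaves little free protein whose loss could mask retention. This calls for a normally nucleolar factor whose release depends on RPL24C removal, preferably YFP-NOG1-1.

Verify its low baseline, image each knockout at three days and shortlist those whose cytosolic gain exceeds control variation. The dependence is inferred from yeast, and imaging support is sparse. Before purifying anything, confirm enrichment of RPL24C, NOG1-1 and BUD20 in cytosolic 60S fractions by mass spectrometry, normalized to total signal.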